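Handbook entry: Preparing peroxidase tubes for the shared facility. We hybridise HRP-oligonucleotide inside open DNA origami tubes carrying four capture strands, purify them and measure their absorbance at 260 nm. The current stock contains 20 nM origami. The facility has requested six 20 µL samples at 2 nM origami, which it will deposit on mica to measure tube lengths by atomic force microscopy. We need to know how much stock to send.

1. Check what the samples must deliver. DNA concentration can mislead when it is used to predict a reaction rate. At pH 5, loaded tubes can be about fivefold less active per mole than free conjugate with o-phenylenediamine, and weaker still with TMB, whereas HRP in well-loaded closed cages can turn over ABTS nearly tenfold faster than free enzyme at pH 7.5. Results vary between labs for untested reasons, so colour assays need your own comparison with free conjugate. Length measurement needs only particles, which DNA absorbance counts, so use an ordinary dilution.

2. Calculate the amount. Six samples require 2 nM × 20 µL × 6 / 1000 = 0.24 pmol. Prepare 0.30 pmol to cover pipetting losses.

3. Mix 15 µL of stock with 135 µL of magnesium-containing imaging buffer. Magnesium keeps the tubes folded and helps them adhere to mica.

4. Send six 20 µL aliquots. No activity pilot is needed, because catalytic speed has no bearing on how many tubes appear in an image.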